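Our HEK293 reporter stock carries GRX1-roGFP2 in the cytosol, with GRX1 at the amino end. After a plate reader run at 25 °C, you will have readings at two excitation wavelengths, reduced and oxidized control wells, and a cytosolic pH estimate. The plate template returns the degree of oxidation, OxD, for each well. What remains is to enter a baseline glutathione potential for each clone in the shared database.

1. Set the midpoint to −290 mV. The familiar −280 mV describes free roGFP2 and makes these clones look about 10 mV too oxidizing. Although glutaredoxin is a catalyst, attaching it can change the sensor's own disulfide stability.
2. Compute E = −290 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7), keeping to roughly 10–90% oxidation, where estimates are reliable.
3. When possible, titrate fused and free proteins together in DTT redox buffers at pH 7.0, because evidence for the shift is limited. Use your fitted value.
4. Log the midpoint and pH, because comparisons depend on both.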